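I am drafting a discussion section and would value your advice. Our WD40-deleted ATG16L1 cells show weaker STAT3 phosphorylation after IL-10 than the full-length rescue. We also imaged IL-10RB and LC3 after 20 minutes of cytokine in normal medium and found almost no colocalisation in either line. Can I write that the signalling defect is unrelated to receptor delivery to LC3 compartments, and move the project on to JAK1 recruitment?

Your full-length cells show almost no overlap either, so this assay had no room to detect a loss. IL-10RB probably passes through LC3 compartments too quickly. Pretreat both lines with bafilomycin A1, initially 75–100 nM for one to two hours, and keep it present during 30 minutes of 50 ng/ml IL-10. Compare the LC3-positive fraction of receptor vesicles. The drug blocks some WD40-dependent processes, yet it exposes this one. Timing is not well established, so adjust it until the lines separate, and hold off excluding delivery.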